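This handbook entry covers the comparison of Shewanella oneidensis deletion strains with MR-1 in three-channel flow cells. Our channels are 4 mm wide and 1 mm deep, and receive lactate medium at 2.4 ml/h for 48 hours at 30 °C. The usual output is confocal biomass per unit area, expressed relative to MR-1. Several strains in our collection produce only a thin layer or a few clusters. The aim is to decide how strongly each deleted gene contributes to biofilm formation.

Always flush before staining. Our growth flow gives a wall shear stress of only about 1 mPa, calculated as 6μQ/(wh²) from viscosity, flow rate, width and depth. Unattached cells can stay in the channel, and SYTO 9 labels them whether living or dead. They may supply much of a poor strain's signal and hide the severity of its defect, however many replicates you run.

1. Calibrate on spare MR-1 channels. Step up the flow to find a rate and duration that remove drifting cells and bring biomass to a plateau while leaving established structures whole. This is necessary because no standard setting exists.
2. Photograph marked fields by transmitted light, or by fluorescence if the strains carry a reporter. This preserves a record of anything that later washes out.
3. Give every channel the same flush, using complete medium at 30 °C, so that neither unequal treatment nor a change in conditions distorts the comparison. Log the time and ml/h, because a pump setting delivers different flows through different tubing.
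4. Revisit the marked fields to see what held. With a reporter, calculate the retained fraction as final biomass divided by initial biomass.
5. Restore 2.4 ml/h and apply SYTO 9 with propidium iodide, because attached cells are not necessarily alive. Record biomass, the membrane-damaged fraction and any filaments, which suggest blocked division.
6. Verify that MR-1 is intact, to exclude an excessive flush. Verify planktonic growth of each mutant in the same medium, to exclude simple growth failure. Verify that complementation restores flush-resistant biofilm, to link the defect to the gene.
7. Reserve "reduced biofilm" for viable material that stays. Call whatever leaves "loosely associated cells", and label unflushed samples "attachment untested", since they cannot demonstrate colonisation.

The size of the bias has not been established, so judge it from your own paired fields. In dispersal or weak-attachment projects, also report the initial measurements, because fragile biofilm can be lost during flushing.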